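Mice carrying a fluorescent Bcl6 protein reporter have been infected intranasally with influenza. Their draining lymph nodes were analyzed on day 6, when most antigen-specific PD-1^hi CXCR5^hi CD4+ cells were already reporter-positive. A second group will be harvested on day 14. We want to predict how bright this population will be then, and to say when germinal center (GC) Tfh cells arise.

Build the signal from its sources. Let N be the mean fluorescence intensity (MFI) of naive cells. Dendritic cell priming adds an amount P, putting intermediate PD-1+ CXCR5+ cells at N + P. Further differentiation, which needs B cells, adds a large amount G.

Cells can reach the high surface gate without that last increment. GCs start only after day 7, so the day 6 high gate reads roughly N + P. At the GC peak, near day 14, it reads N + P + G. We therefore predict much brighter cells inside identical boundaries. Both values exceed N, which is why scoring positivity dates GC-Tfh cells too early.

To isolate G, subtract background and divide:

(high MFI − naive MFI) / (intermediate MFI − naive MFI) = 1 + G/P.

This should start near 1 and climb well above it. Keep the raw MFIs, because P can change. Assign GC-Tfh identity only when the ratio clearly exceeds 1 and GC B cell counts and GL7+ IgD-negative areas confirm GCs. Not every lab sees this pattern, so measure the rise in a pilot.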